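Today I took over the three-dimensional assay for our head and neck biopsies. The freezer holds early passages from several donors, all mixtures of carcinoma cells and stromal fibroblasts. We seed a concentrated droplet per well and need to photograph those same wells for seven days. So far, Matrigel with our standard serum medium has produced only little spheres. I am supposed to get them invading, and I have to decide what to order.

I should order Matrigel, to use alone at 4 mg/mL, and complete Endothelial Cell Growth Medium 2, to mix 1:1 with fibroblast-conditioned medium. That way the liquid promotes invasion while the gel stays stable. Collagen I is tempting, but our donors' fibroblasts would haul on it and could ruin the wells by about day five, with shrinkage that looks like tumour regression.

For the conditioned half, I will harvest DMEM/F12 with 10% fetal bovine serum from tumour fibroblasts at 80–90% confluence, then centrifuge it, filter it at 0.22 µm and keep one pool at −80°C. In a 96-well plate, I will let 30 µL of gel set for two hours and place 5,000 cells in 5 µL on top.

This has little validation behind it, so every donor gets an untreated seven-day run first. I will look for retracting gel and fibroblasts on the plastic, follow area and outline irregularity, and check with E-cadherin and vimentin staining that both populations remain.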